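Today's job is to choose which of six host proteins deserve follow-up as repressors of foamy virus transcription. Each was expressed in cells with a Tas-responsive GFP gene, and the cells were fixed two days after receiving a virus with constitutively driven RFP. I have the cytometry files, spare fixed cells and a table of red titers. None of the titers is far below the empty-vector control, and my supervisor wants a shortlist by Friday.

First I will calculate the green share of red cells for each candidate and compare it with the control, alongside titer. Constitutive RFP can persist without Tas, so ranking by titer alone could discard a strong repressor. With Tas-linked RFP, the loss would show in titer instead. Even my control may be only about a tenth green, a loosely established baseline that I will check in these files. Where double positives are scarce, I will run more cells, aiming for 400/(red fraction × green share), before shortlisting the proteins that clearly lower the share.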